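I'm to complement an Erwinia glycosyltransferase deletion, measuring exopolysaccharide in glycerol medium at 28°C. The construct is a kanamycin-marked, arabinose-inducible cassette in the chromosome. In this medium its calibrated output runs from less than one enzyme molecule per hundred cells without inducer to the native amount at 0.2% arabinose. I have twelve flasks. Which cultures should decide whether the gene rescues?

Any inducible design tempts me to count "off" as "absent". Switches generally let a little through, and when many gene copies each contribute, the supposed blank can contain a working supply of catalyst. With multicopy pBAD18, leakage alone can restore exopolysaccharide. Full induction can even push it back to mutant levels, for unknown reasons, so that the right gene appears to fail.

For that to happen here, I'd need useful amounts of enzyme before induction, or a surplus afterward. The calibration excludes both. Without arabinose, more than 99% of cells have no enzyme at all, and with it they have what a wild-type cell has.

The ordinary design will do, then. I'll grow the wild type and the cassette strain with and without 0.2% arabinose, in triplicate, and harvest at the same growth phase. I'll judge rescue from the induced flasks and use the uninduced cassette strain as my negative control.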